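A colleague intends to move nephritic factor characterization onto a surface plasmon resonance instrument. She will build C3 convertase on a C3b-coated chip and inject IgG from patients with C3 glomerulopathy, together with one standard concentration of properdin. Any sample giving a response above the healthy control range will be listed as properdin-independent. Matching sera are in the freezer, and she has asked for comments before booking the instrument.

The last step claims more than the sensorgram shows. In ELISA, most sera that stabilize convertase only under properdin blockade still bind with 2 µg/mL properdin present, although whole-serum functional testing finds nothing. Their binding is only partly suppressed. If competition with properdin is responsible, injection order could matter on a chip, but the ELISA behavior cannot settle what her instrument will show.

She should choose a few chip-positive samples and test the matching sera, mixed 1:1 with normal serum, in a two-step rabbit erythrocyte hemolytic assay with and without Salp20 to block properdin. Each condition needs its own normal pool and healthy donor cutoff. Stabilization in both indicates independence, whereas stabilization only without the blocker indicates dependence. Even one serum active only with the blocker is inhibited by properdin and defeats her listing rule.

A properdin series on the chip may add support when compared with functionally typed samples. I recommend running the hemolytic check first and recording the chip responses simply as binding.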